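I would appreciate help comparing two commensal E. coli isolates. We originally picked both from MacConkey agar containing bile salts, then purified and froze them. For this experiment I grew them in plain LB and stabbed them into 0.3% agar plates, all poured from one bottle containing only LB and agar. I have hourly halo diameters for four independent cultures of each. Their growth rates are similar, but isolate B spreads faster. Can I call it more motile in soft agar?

Halo expansion reflects the resistance of the gel as well as the behaviour of the cells. When only some plates contain bile salts, those plates can be softer and give misleadingly wide halos. Your assay plates all came from one bile-free bottle, and bile was used only during the original isolation. Both isolates therefore faced the same gel, and the standard comparison is appropriate.

Halve each diameter and plot radius against time. Fit a straight line over the period of steady expansion, leaving out the initial lag and any readings near the plate wall. This gives one rate for each independent culture. Compare the four rates for each isolate with Welch's t-test, and report the individual values, the mean difference and its 95% confidence interval. Include the growth rates, since growth also contributes to expansion.

If the interval supports a higher rate for B, you can call it more motile in soft agar, a measure that includes both swimming and chemotaxis. Your existing plates are sufficient for that conclusion.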